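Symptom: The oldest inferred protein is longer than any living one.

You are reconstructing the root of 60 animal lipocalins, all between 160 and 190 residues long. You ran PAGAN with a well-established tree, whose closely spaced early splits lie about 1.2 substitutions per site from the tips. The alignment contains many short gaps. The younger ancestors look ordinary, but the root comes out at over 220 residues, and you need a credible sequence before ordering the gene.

**Likely cause.** Homologous residues have probably been placed in separate columns and then counted as additional ancestral residues. Such underalignment appears more destructive than overalignment. Your good tree offers no protection: in families like this, a correct guide tree can make PAGAN and Clustal Omega worse near the root while helping elsewhere. Nobody has established why, but sensible younger ancestors do not vouch for the oldest.

**Remedy.**

1. Confirm the target's position and the tree's shape, height and gap frequency. Trouble is likeliest with star-like trees near height 1.0 and about 0.05 indels per substitution.
2. Replace the alignment, which is the main repair. Lipocalins have one domain, so run MAFFT L-INS-i with `--localpair --maxiterate 1000`. Multidomain proteins need E-INS-i with `--genafpair --maxiterate 1000`. Both tend to outperform phylogeny-aware programs at the root. Do not substitute default FSA.
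3. Obtain a second opinion from PRANK, and do give it your tree, which helps it at every level.
4. If you are tied to PAGAN, rerun it without your tree for the root, keeping the guided run for shallower nodes.
5. Without trimming, infer marginal ancestors and likelihood-based indels from each alignment. Use the established tree for all of these runs.
6. Line up the resulting roots, label disagreements as unresolved, and recheck their lengths against modern lipocalins. A shorter alignment need not yield a shorter ancestor.

**If doubt remains.** This advice derives from simulated proteins, so yours may behave differently. Generate sequences along your tree with realistic indel rates and put them through each pipeline. Align each estimated root with the known one and calculate accuracy as 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Choose on that score, since a mean across nodes can mask a bad root.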